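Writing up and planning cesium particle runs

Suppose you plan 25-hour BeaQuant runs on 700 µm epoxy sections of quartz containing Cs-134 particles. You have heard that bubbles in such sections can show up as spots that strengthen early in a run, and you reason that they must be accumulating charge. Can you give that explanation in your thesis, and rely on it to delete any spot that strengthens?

Surface air pockets in these sections do give weak false hotspots. Their average count rate increases for roughly 4–10 hours and then holds, whereas Cs-134 particles count evenly and dust signals wane. State that plainly, but offer charging only as a possible cause, and don't base automatic deletion on it.

1. Thin the sections to below about 100 µm. This nearly eliminates pocket hotspots, whatever causes them.

2. Plot each spot's proportion of counts in 25 one-hour bins, starting from the first hour. Trimming the beginning would hide the increase.

3. For any section kept thick, also plot bright and faint confirmed particles, pockets far from them, and an intact blank from the same run. The whole section might be charging, which could affect real grains too.

4. Exclude increasing spots only if the pockets increase while particles and blank stay flat. Call them probable artifacts, because timing separates groups and is unproven spot by spot.

In the thesis, write that the rise "may reflect charge build-up", and take your particle numbers from the thinned sections.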